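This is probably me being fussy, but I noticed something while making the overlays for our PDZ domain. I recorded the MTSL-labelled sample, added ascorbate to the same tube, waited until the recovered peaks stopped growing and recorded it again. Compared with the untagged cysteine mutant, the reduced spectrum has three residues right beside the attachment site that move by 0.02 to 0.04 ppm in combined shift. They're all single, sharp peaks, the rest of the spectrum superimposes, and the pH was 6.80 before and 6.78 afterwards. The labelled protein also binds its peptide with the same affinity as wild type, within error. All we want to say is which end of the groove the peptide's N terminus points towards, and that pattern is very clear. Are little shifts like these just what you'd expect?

Yes, they're just what you'd expect. Ascorbate reduces the nitroxide to a hydroxylamine but leaves the tag attached, so you're comparing a free cysteine with one carrying a fairly bulky ring. Shifts of 0.02 to 0.04 ppm in three immediate neighbours are a normal response to that. With sharp single peaks, an otherwise identical spectrum, steady pH and wild-type affinity, you have good evidence that the tag leaves the fold and binding intact.

Use the reduced spectrum as the reference for your intensity ratios, since it has the same tag in the same tube, and go ahead with your conclusion about the peptide's orientation. I'd put the overlay in the supplement with a sentence such as, "Labelling caused only small shifts (0.04 ppm or less) at three residues adjacent to the attachment site and did not measurably alter peptide affinity."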